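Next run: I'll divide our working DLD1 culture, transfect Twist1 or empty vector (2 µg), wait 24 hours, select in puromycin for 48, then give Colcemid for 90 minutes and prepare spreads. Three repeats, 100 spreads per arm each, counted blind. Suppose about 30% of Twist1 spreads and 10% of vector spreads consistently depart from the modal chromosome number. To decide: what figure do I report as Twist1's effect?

Could drift during passaging distort the baseline? Both arms come from one culture, split about three days before harvest, so any earlier drift is shared and is already included in the vector's 10%. DLD1 is near-diploid and fairly stable chromosomally, and a few divisions would not repeatedly open a gap this large in the same direction. Selection and spreading losses also apply to both arms.

I'll score both against the vector mode and show the three paired differences with their mean and confidence interval. The figure to report is an increase of about 20 percentage points in non-modal spreads with Twist1, from 10% to 30%, or roughly threefold.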